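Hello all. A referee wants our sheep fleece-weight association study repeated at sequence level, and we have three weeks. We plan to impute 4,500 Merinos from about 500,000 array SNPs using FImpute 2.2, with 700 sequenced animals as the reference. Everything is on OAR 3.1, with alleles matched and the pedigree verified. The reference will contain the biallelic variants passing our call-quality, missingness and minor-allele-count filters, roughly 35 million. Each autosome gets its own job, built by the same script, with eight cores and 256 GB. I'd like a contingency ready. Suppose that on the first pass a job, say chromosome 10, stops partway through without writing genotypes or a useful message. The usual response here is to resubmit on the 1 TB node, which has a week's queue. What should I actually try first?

A silent stop tells us only that the process died. A memory kill looks like that, but so does a crash on awkward data, so let's see whether memory is plausible. Chromosome 10 is roughly 3.5% of the autosomal genome, giving about 1.2 million variants. Across 5,200 animals, assuming a byte per genotype, we need about 6 GB per copy, so we have room for some forty copies. Better still, chromosomes 1 to 3 are each well over twice as long. If they finish, sheer size, wall time and an indexing limit all become poor explanations.

A script error should affect other jobs too, as should a pedigree fault, and we have already verified the pedigree and matched the assembly and alleles. That points us towards something local which our filters let through.

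What does a heterozygous sequence call actually record? It records two kinds of read mapping to one position. Two alleles produce that, but so do two slightly different copies of a duplication collapsed in the assembly. Those false variants can have excellent quality, few missing calls and high minor allele counts, so they pass everything we apply. The result is a dense run of sites where most animals appear heterozygous. FImpute builds and matches haplotypes, and such a block fits no sensible pattern of inheritance, so it could derail phasing. That remains a suspicion, but we can look for it in hours, whereas the large node costs a third of our time before it starts.

So we first scan that chromosome's reference genotypes in windows for dense clusters of excess heterozygosity, especially values well above the Hardy-Weinberg maximum of 0.5, with raised depth as corroboration. We mask any such blocks, list them for the referee, and rerun on the same 256 GB node. Before resubmitting, we should read the scheduler's exit status and peak memory in case they contradict us. Provided the longer chromosomes finished, I am confident that the 1 TB queue is the wrong first move, and moderately confident that masking will be the cure.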